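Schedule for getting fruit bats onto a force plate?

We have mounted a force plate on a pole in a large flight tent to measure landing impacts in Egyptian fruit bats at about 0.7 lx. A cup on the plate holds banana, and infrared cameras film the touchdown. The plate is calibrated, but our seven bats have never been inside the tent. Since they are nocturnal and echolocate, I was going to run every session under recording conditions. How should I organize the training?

Teach them where the plate is with the tent lit, and darken it afterward. Despite their sonar, these bats are highly visual, and beginners at 0.7 lx may fly a hundred trials each without becoming reliable. Animals that already know the place can land well at about that level. The likely reason is that sight reaches farther than echoes, letting them learn a layout they later recall.

Fix the pole in its final spot, mark it, and set about 28 lx. Let the bats explore until they find the banana, with inaccessible banana elsewhere to control for smell. Next, release them from varied points, resting them three minutes after landings, until each succeeds on 80% of trials two days running. Drop to 0.7 lx, move nothing, and require the same score again before collecting forces.

Accept landings that follow several passes, but log direct ones separately, since trained bats circle more in dim light. This advice rests on few animals, so let your own learning curves decide how long each stage lasts.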